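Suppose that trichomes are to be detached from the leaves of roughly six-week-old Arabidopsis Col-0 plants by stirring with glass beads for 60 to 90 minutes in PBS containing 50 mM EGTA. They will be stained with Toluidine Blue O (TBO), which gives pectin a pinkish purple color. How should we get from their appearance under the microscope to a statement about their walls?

Color requires both stainable material and enough time for dye to reach and bind it. A pale wall could lack either, so a single early observation cannot show that the chelator has removed the pectin.

Here, time matters. Five minutes in TBO turns most briefly vortexed trichomes pinkish purple but leaves most stirred ones transparent or faint. By about an hour, both kinds are pinkish purple. These are visual descriptions without counts behind them.

Walls emptied of pectin should not gain that color just by waiting, so the late staining argues against wholesale loss. It does not prove that the walls are intact or retain all their pectin. Vortexing might open routes for dye or make pectin more stainable, or prolonged chelation might remove an accessible fraction. The procedure follows whichever is true.

1. Because stirred trichomes color slowly, give them about an hour in TBO. This matters most.
2. Because TBO responds to handling, put a separate aliquot in Ruthenium Red, which gives an even red after either release method. It establishes presence, though partial depletion could escape it.
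3. To test handling in your own material, hold everything else constant. Divide one stirred preparation, vortex half with beads for 3 × 30 seconds, and stain samples of both in TBO for 5 and 60 minutes. Vortexing adds no pectin, so quicker color means stainable material survived stirring.
4. If intensities must be compared, follow that check by trying 5, 30, 60 and 120 minutes, and choose a time when every group has leveled off. Whether this makes intensities comparable remains open.

The divided preparation decides the routine. Color in both halves at five minutes permits the short stain. No color in either at sixty calls for checking the dye and consulting Ruthenium Red before inferring loss. If the stirred half colors only at sixty, adopt the hour.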